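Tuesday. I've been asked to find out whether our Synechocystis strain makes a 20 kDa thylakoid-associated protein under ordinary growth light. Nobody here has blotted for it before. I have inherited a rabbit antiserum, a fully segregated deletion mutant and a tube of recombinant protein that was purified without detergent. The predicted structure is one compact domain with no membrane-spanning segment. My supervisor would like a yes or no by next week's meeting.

A "no" is the answer I could most easily get wrong. By habit I would boil everything, since I usually spare only proteins with several transmembrane helices. But boiling can erase the band of a compact, soluble protein that merely associates with membranes. The evidence is narrow, and aggregation is only a plausible explanation, so I should test both treatments on the very first gel.

First, I'll sonicate wild type and mutant on ice with protease inhibitors. Breakage must be thorough, because I can't count on heat to open cells or stop proteases.

Next, I'll add reducing Laemmli buffer and divide each extract. One tube will sit at room temperature for 10–15 minutes, and another will get 95 °C for 5 minutes. If lanes allow, a third can have 37 °C for 10 minutes. These are just conventional starting points.

The recombinant protein gets the same treatments. If I only boiled it and saw nothing, I couldn't tell heat loss from a bad serum. A loading control wouldn't warn me either, as it might tolerate heat perfectly well.

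Then I'll promptly load equal amounts on one gel, transfer and probe. I'll believe a band only if the mutant lacks it, because unheated proteins don't always run true to size.

If that band shows up only without heat, the boiled lane is a false negative and my answer is yes. I'll carry forward whichever treatment gives the strongest specific signal, staying with boiling if it does just as well.

If every extract lane is empty, I'll probe an unboiled membrane fraction and spike known amounts of recombinant protein into unboiled extract to learn how little I can see. Overexpressing a tagged copy wouldn't answer a question about native expression. Should nothing turn up, my slide will say "not detected," with the detection limit beside it.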